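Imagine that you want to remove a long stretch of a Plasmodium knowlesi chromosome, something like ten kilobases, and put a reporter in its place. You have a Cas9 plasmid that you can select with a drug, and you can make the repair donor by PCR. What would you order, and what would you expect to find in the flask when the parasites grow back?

Start with the geometry. The homology arms must flank everything you remove, so a cut in the middle leaves each arm five kilobases away. If you trained on organisms where editing drops steeply with distance, you will now reach for a second guide. In knowlesi, one is enough. The edited share of survivors slopes down gently over kilobases.

The choice that matters is arm length. Next to a cut, 400 base pairs work well, and going longer mostly speeds recovery of the culture. That experience will mislead you here. Five kilobases out, those same arms give a poor and unpredictable yield, while 800 base pairs recover much of the loss, leaving about half the survivors edited. Treat that as a round figure, since the pattern is known for one guide at one dispensable locus.

Your flask will therefore hold a mixture, and a junction PCR band cannot tell you the proportions. So order one central guide, build 800 base pair arms, and pick clones that have both gained the reporter and lost the original sequence.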